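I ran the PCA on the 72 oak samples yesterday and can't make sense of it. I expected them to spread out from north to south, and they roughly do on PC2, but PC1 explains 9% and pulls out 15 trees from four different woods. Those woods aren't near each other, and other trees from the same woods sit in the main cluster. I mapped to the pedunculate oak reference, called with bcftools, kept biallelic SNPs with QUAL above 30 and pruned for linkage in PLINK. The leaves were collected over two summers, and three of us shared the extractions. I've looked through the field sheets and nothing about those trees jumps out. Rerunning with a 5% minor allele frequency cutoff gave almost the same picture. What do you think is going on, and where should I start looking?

My best bet is that those 15 are sessile oaks, or another close white oak, among otherwise pedunculate trees. The species share woods, hybridize and are easily confused in the field, and both map well to your reference. That would give you a split that cuts across sites, outranks geography and survives a frequency cutoff. The main alternative is a technical effect from low depth, poor DNA or a library batch.

Start by plotting PC1 against each tree's depth, missingness, heterozygosity and mapping rate, then colour it by summer, extractor, plate and sequencing run. That should take about an hour. If the 15 look ordinary, species becomes much more likely. Low depth with low heterozygosity suggests missed alleles, while unusually high heterozygosity with lopsided allele balance suggests mixed DNA. A slightly lower mapping rate alone could fit either explanation.

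Then test species directly by adding published pedunculate and sessile samples, plus downy oak if it grows in your region, and seeing where your trees fall. Run ADMIXTURE at K of 2 to 4 to pick out hybrids. Check any spare leaves too. Pedunculate oak has very short leaf stalks, small lobes at the leaf base and long acorn stalks, whereas sessile oak has longer leaf stalks, a tapering base and almost stalkless acorns.

If it is species, analyse the groups separately and set aside trees with less than about 90% ancestry from either. Redo the filtering and pruning on the main group, and your north to south pattern will probably move to PC1.

If it is technical, QUAL alone won't have protected you, because it scores the site rather than each genotype. Mask genotypes below about eight reads or GQ 20, keep sites called in 90% of each batch and remove those with excessive depth. For generally low coverage, use PCAngsd instead. Should neither explanation hold up, re-extract and sequence three outliers alongside three ordinary trees in one batch before discarding anything.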